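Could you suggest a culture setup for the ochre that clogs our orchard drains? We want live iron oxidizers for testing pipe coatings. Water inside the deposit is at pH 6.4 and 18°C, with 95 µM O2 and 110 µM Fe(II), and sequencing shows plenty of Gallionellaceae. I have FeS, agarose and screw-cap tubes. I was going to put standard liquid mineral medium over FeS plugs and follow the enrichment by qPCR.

Give the cells somewhere to land beside the FeS. Otherwise they sink with their oxides onto the plug, where oxygen is nearly zero.

Set a plain 0.5% agarose base, tilt the tube about 45°, and cast the FeS plug on one side, leaving an exposed shelf. Add liquid medium matched to your drain water's Na, K, Mg and Ca, with air above it. In uninoculated tubes, measure O2 and Fe(II) at the shelf, adjusting plug size or liquid depth toward your 95 and 110 µM. Then inoculate, and harvest from the shelf.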